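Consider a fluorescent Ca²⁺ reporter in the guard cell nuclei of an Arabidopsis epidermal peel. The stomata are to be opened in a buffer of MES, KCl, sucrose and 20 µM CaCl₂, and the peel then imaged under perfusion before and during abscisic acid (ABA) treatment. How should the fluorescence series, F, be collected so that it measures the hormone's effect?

The response is (F − F₀)/F₀, where F₀ is mean baseline fluorescence. F combines resting signal, background activity and any ABA response. Background therefore enters twice, by shifting F₀ and by supplying peaks that resemble a response.

In this preparation, nuclear Ca²⁺ fluctuates before ABA, and the fluctuations depend on the buffer's 20 µM CaCl₂. Dividing by F₀ cannot remove them, so they must be reduced during acquisition. Omitting that calcium largely prevents them, while fluctuations still follow ABA. Hence, open the stomata in full buffer, then record the baseline in the same buffer without CaCl₂.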